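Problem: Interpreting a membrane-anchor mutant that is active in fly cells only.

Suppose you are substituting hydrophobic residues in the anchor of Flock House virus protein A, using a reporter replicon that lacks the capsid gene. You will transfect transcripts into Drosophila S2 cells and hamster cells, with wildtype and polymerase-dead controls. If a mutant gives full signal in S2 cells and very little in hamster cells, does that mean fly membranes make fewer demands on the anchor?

The mutation sits on an RNA that copies itself, so the genomes producing signal on day three may differ from those you delivered. In a chikungunya replicon, a double-alanine mutant that performs badly in mammalian cells gives normal signal in mosquito cells, where wildtype sequence can almost completely replace it within 72 hours. Whether your Flock House construct does anything similar needs testing. The reporter looks the same whichever genome encodes it, and the polymerase-dead control only shows how much signal arises without copying.

1. Treat the S2 signal as unassigned for now. Collect RNA with each reporter reading, for example at 24, 48 and 72 hours.

2. Run RT-PCR across the anchor mutation on S2 RNA from 48 to 72 hours, and Sanger sequence the product. This is the decisive step. Process the input transcript too, and include a reaction without reverse transcriptase to detect carried-over DNA. Inspect the chromatograms for mixed peaks, which automatic base calls can hide.

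3. If you see wildtype peaks, withdraw that reading as a measure of mutant fitness. A repeat from a fresh, verified clone is worth trying in case the input was contaminated. Sequence the repeat as well, because a clean start does not prevent reversion.

4. If you see only mutant sequence, you may be reading leftover transcript. Confirm by quantitative RT-PCR that replicon RNA clearly exceeds the polymerase-dead level. Then sequence the rest of the coding region for changes that might compensate.

5. If the mutant is stable, compare how strongly wildtype amplifies in each line and account for any difference in incubation temperature. A line that supports the replicon poorly can make a general weakness look host-specific.

Begin experiments on fly membranes only when the replicated RNA has proved to be mutant and the host difference survives that last comparison.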